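# Tryptophan-free medium starves Chlamydia without polarizing ytgCR

When you use RT-qPCR to test whether tryptophan starvation polarizes a *Chlamydia trachomatis* transcript, it is natural to withdraw tryptophan, confirm starvation markers, and read an unchanged 3′:5′ ratio as a true negative. For *ytgCR*, that misses a real response. Indolmycin and interferon-gamma both lower its 3′:5′ ratio, but tryptophan-free medium alone does not.

The medium does starve the bacteria. It induces *trpRBA* about 100-fold in 6 hours and, when applied from the start of infection, produces persistence in 24. It therefore remains suitable for studying those responses. They just cannot tell you that conditions are sufficient for polarity.

One guess is that derepression needs only a modest shortage, while polarity needs severe depletion of charged tryptophanyl-tRNA, which leftover host tryptophan prevents. Alternatively, timing or host line could explain the difference, and earlier or longer withdrawal, or different cells, might suffice. Indolmycin is useful either way because it blocks tRNA charging directly.

Before accepting a negative, add 120 µM indolmycin to tryptophan-free medium. This polarizes *ytgCR* in serovar L2 grown in HeLa or HEp-2 cells. Whether the pattern extends to other serovars, species, primary cells or animals isn't established. In HeLa cells, treat from 8 to 28 hours after infection. That regimen also polarizes *ompA*, so use *ctl0174*, which stays unaffected, as your negative control.

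For independent confirmation, start with 0.5 ng/mL interferon-gamma in HEp-2 cells. It is working if the *ytgCR* ratio falls relative to untreated, tryptophan-replete cultures while the *ctl0174* and *groEL_1* ratios hold steady.

Include a positive control for polarity itself, such as a fall in the *ytgD*:*ytgA* ratio. After indolmycin, the Rho inhibitor bicyclomycin rescues that ratio but not the one within *ytgCR*, so the two responses differ in mechanism and may have different starvation thresholds.

To choose your treatment, compare replete medium, tryptophan-free medium, and tryptophan-free medium plus indolmycin in one cell line on one schedule. Measure *trpB* and the *ytgCR* 3′:5′ ratio in the same samples, placing the *ytgCR* amplicons on either side of its three consecutive tryptophan codons. If neither treatment lowers the ratio, troubleshoot before trusting any negative. If both lower it, medium alone suffices for this response in your system. If withdrawal induces *trpB* but only indolmycin lowers the ratio, keep the drug in your polarity experiments.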